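A fluorescent dye assay is meant to show whether red light raises nitric oxide in retinal pigment cells. For a clear view, the cells sit in buffer. With pyruvate the signal rises, with no fuel it stays put, and with succinate it falls, possibly because the fuels enter respiration at different points.

Separating mouse pups from their mothers and weaning them early is meant to model stress. Pups fed only recovery gel end up light, with high stress hormone, while those on moistened chow stay near normal. The gel may leave them malnourished. In both cases, feeding shapes a result that we credit to the treatment.

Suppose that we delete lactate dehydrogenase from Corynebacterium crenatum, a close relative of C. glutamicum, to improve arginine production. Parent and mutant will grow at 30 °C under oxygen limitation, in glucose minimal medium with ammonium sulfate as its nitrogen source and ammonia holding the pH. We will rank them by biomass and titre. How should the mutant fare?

We are judging an intervention on a spare diet, where any shortage will look like harm done by the intervention. The deletion corresponds to the separation, and the medium to the gel. Here, though, the intervention also changes the ration, since less acid calls in less ammonia. I suspect that the mutant will grow poorly, and that we could discard it as unable to regenerate NAD+.

In oxygen-limited C. glutamicum, a Δldh strain can reach only half its parent's biomass in urea-free CGXII, yet urea restores growth to about the parent's. Nitrogen or released CO2 may be responsible. For our relative this needs checking, so run both strains in replicate, with and without 5 g/L filter-sterilised urea. Shortlist by titre per dry biomass, checking absolute titre too, and make the final choice in fed-batch, using a medium that restores growth.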